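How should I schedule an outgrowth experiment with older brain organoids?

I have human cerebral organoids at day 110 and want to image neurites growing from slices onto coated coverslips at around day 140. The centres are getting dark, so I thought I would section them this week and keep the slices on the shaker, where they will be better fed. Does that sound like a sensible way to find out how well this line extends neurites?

Best answer: You could end up blaming the line for poor outgrowth when its slices simply never stuck. Even a few days of floating can leave slices unable to attach to coated glass.

Leave the organoids whole until about day 135. Then section them, allow 1–3 hours in the incubator, and plate that same day. Accept the dark centres, since dead tissue tends to drop out and leave a living ring that attaches and sprouts.

The evidence is only qualitative, so if you must cut ahead, first compare fresh and held slices from one batch.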